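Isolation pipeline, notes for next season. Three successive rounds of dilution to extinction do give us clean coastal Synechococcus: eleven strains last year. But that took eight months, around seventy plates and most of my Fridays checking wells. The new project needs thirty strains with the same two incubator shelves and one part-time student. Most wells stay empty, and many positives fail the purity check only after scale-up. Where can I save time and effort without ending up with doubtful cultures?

My best saving is probably filter plating. Lone Synechococcus often need bacteria, so dilution favours contaminated wells. A filter over live helpers preserves that support while stopping contaminants swimming to colonies.

I'll clean up the inoculum by filtering exponential enrichments through 2 µm to remove clumps and particle-bound bacteria, then counting both populations. Enrichments with the best ratio go first, ideally under 10% heterotrophs.

Plates are Pro99 with 0.3% low melting point agarose, 1 mM sulfite and 6 mM bicarbonate, plus 100,000 Alteromonas/mL added at 35°C. I'll overlay a 0.2 µm polyethersulfone filter, immediately spot about one cell per 10 µL and dry the spots completely. Colonies take four to six weeks, and counts matching the input support clonality.

I'll pick into wells and test purity before scale-up, checking first growth by SYBR Green cytometry or microscopy and holding rich and dilute marine broth tests for three weeks. Only clean candidates get flasks. Mixed or contaminated lines get replated.

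Some strains won't grow on filters, so I'll pilot with undiluted control spots, falling back on another helper or dilution. There, round one can use 1, 3 and 10 cells per well to find the recovery rate. Round two should aim for 10 to 20% positives (roughly 90 to 95% clonal), with a third only for failures. Sorting is worth a trial plate if heterotrophs dominate.

The student can replace my Friday inspections with fortnightly fluorescence reads on a borrowed plate reader. Staggered batches, half a plate per line and about 45 candidates from varied samples should suit two shelves.

Sequencing petB early will flag mixtures and likely duplicates. Every final culture still gets repeat broth tests, microscopy and a frozen backup.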